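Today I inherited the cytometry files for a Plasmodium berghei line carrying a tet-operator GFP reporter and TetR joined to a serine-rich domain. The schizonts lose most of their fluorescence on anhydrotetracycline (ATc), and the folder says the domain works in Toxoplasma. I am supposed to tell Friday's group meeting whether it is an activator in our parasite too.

First I need a single-copy TetR-only line, matched for locus, promoters and reporter. TetR alone can drive expression in P. berghei, and ATc would remove that signal too, so neither the fading nor the Toxoplasma result settles this. With untreated, stage-matched means, I will calculate (fusion − wild type) / (TetR-only − wild type), or fusion minus TetR-only if the denominator is tiny. Only a significant excess over TetR-only across independent experiments counts. On Friday I can say that expression is repressible and the domain's contribution remains undetermined.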